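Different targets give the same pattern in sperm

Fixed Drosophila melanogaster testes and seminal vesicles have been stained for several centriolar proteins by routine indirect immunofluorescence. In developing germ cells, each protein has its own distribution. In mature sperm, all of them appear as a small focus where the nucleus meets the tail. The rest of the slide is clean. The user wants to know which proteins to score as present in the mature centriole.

Most goat and donkey IgG secondaries label the centriolar region of mature fly sperm on their own, across dyes and target species. A shared focus may therefore come from detection alone, even if it overlaps a centriole marker.

Diagnosis: Omit the primary and examine mature sperm, keeping incubation and acquisition unchanged. A remaining focus means that the original slides cannot be scored. Do not judge background from spermatocytes or early spermatids, which can lack this binding.

Remedy: Replace the secondary with a chicken IgY or alpaca VHH conjugate. For chicken primaries, use an anti-IgY VHH or label the primary itself, since goat anti-chicken is still IgG. Do not count on serum blocking, shorter incubation or Fab fragments, as the cause is unknown.

Verification: Experience with the replacements is limited, so repeat the diagnostic slide with each and require an empty nuclear base. Compare directly labeled IgY with nonimmune IgY of equal concentration and dye load, and mammalian primaries with matched nonimmune IgG. Corroborate surviving foci using target-deficient sperm or a fluorescent fusion.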